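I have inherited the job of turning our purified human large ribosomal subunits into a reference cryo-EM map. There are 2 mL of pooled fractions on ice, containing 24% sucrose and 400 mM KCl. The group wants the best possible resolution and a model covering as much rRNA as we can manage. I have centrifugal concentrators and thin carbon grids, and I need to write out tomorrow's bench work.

My instinct is to wash until the sucrose is gone, for cleaner images. But these are separated subunits, and that could cost me aggregation and disordered outer rRNA despite the carbon. I want 12% in the concentrator and 1.2% at freezing.

For a single sixfold dilution, the diluent follows (6 × target − pool)/5. That gives 9.6% sucrose and, aiming for 100 mM salt, 40 mM KCl. I will add 10 mL of this, made with 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT, and concentrate to around 2 µM. Spare stock can be snap-frozen.

A last-minute tenfold dilution into sucrose-free imaging buffer sets the final level. If I change that dilution, I must adjust sucrose separately. Each glow-discharged grid gets 4 µL for 40 seconds at 4 °C before blotting and plunging.

The best level is not established, so I will bracket it and inspect contrast and clumping. A 2 Å centre will not prove the particles are intact. If stalks or expansion segments vanish, I will repeat with more sucrose before explaining their absence.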